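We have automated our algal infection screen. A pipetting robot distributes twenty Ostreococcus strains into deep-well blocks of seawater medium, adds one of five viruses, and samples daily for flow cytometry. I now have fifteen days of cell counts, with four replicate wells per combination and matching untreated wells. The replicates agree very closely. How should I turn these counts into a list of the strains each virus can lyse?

Label those results "lysis in liquid", then add a soft agarose screen. However precise the cytometer, it only samples suspensions, and strains that survive there may clear on plates. The opposite occasionally occurs too.

Rerun every combination both ways, sharing lysate, starter cultures, light and temperature. For plates, set growing cells in 0.15% agarose, add two 3 µl drops of lysate, and score after seven days. Recheck conflicts by serial dilution, since discrete plaques indicate propagation. Give each virus two host lists, one per format, and mark repeatable differences as assay-dependent.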